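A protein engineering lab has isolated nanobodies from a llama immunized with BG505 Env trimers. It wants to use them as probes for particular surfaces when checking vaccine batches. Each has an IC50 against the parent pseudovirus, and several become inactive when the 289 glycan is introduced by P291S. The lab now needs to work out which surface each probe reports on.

A single mutation can defeat binders at more than one epitope. In BG505, P291S adds a glycan and removes a proline, and it blocks recognition of both the 241/289 hole and nearby C3/V4. Inactivity therefore cannot locate a nanobody, however complete it is.

It follows that a location must come from several overlapping tests. Titrate each nanobody against the parent and three single knock-ins, S241N, P291S and T465N. Add mutants lacking glycan 339, 363 or 392, and mutants altered at 357–360 or 396. A reduced set should retain the knock-ins, 339 and 357–360. Establish that effects are local using a broadly neutralizing antibody and known hole antibodies, which should remain active on most C3/V4 mutants.

Weaker neutralization raises IC50, so retained activity is 100 × parent IC50 / mutant IC50. Treat less than 50% as impaired, and demand a larger drop if repeats differ almost twofold.

Now ask which site explains every result.

- Impairment by S241N with little effect from C3/V4 changes points to the hole, or possibly the bordering fusion peptide.
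- Impairment at 357–360 or 396 is shared by C3/V4 and C3/465 binders, so by itself it warrants "C3-region."
- A C3-region binder needing glycans 339/392 and ignoring S241N resembles guinea pig C3/V4 antibodies.
- A C3-region binder impaired by T465N but largely indifferent to the other knock-ins fits C3/465. T465N can also impair V1 and interface binders, and has not been shown to separate the two C3 sites.
- Impairment by P291S alone leaves the epitope unresolved.
- Impairment by both S241N and C3/V4 changes could mean multiple responses in serum, but in a pure clone it calls for imaging.

True glycan dependence predicts escape after mutating either the asparagine or the serine/threonine, so test both. Also test whether grafting the proposed residues makes a related resistant strain sensitive.

These patterns rest on few conventional antibodies, and nanobodies may bind C3/V4 without needing those glycans. Compare negative-stain reconstructions with reference complexes before labeling probes, and use competition in both orders only as supporting evidence.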